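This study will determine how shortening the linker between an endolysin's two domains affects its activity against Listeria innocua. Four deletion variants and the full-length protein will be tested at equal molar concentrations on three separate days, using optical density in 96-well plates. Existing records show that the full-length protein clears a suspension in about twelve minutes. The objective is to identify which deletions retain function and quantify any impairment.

Turbidity falls as cells burst, which may require wall damage to accumulate first. A compromised variant can therefore leave the signal unchanged for more than an hour before lysing efficiently, and early slopes would misclassify it.

Acquisition will accordingly last at least three hours and continue where curves have not plateaued. Because support for this minimum is limited, the first day's traces will be used to check it.

Traces will be corrected for decay in enzyme-free wells and fitted to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], where A1 is the initial plateau, A2 the final plateau, t0 the midpoint and τ the width. The two primary outcomes, reported beside full-length values, will be lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ).

Immediate declines will receive a directly measured steepest slope and an unresolved lag. Incomplete curves will yield no fitted estimates, and flat traces will be reported with duration and dose. Differences in final OD will be checked against raw data. Viable counts at one and three hours, with time-matched controls, will separate delayed from absent killing.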